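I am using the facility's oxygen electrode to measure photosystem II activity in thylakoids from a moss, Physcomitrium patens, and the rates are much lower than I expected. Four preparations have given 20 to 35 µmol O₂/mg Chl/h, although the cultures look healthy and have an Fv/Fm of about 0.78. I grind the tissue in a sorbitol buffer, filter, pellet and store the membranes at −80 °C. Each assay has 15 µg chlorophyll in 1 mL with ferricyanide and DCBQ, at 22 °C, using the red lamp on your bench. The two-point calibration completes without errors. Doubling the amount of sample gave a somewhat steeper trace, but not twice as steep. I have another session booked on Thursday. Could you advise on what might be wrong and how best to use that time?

I would first suspect that the light is not saturating, because doubling the sample should double the slope, and self-shading would prevent that. Damage during isolation or freezing is next and may be contributing too. Your Fv/Fm suggests the cultures are fine.

On Thursday, bring a fresh moss prep, a frozen one, fresh spinach thylakoids and newly made acceptors. Start with 5, 10 and 20 µg chlorophyll per mL, subtracting the dark slope each time, since uncorrected drift also spoils proportionality. Then test 10 µg at full and half light. If the rate drops appreciably, move the lamp closer or use a brighter one, aiming for at least 2,000 µmol photons/m²/s at the chamber.

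Next, compare the preps. Spinach should give roughly 150 µmol O₂/mg Chl/h or more, so a low value points to the assay. In that case, try 0.2, 0.5 and 1 mM DCBQ with 1 mM ferricyanide at pH 6.5, and check the stirring and membrane.

If only frozen moss is poor, snap-freeze concentrated single-use aliquots with 20% glycerol or work fresh. If both moss preps are poor, grind more briefly, ice-cold and in dim light, with 5 mM MgCl₂, 10 mM NaCl, 0.2% BSA and 1 M glycine betaine to protect the oxygen-evolving complex. Bring some intact protonemata too, as measuring them with bicarbonate gives you a fallback for overall photosynthesis.

If rates stay low or traces turn downward in the light, try one run purged to zero oxygen with nitrogen before and just after adding thylakoids. A higher rate would suggest that light-driven oxygen uptake is masking evolution, which happens in pine but is only a possibility in moss.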